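**Validating a suppressor of a temperature-sensitive lethal mutation**

A real suppressor from a genetic screen can look almost inactive when you recreate it in the parent strain and test it at the usual restrictive temperature. Relying on that test alone risks discarding the right gene.

In C. elegans with a temperature-sensitive, embryonic-lethal defect in centriole duplication, a suppressor can be essential for rescue in the original isolate at 24°C, yet barely rescue at 24°C when recreated by CRISPR. At 23.5°C, the recreated allele clearly suppresses. This rests on a single allele. How often it happens with other suppressors, other temperature-sensitive mutations or other organisms isn't established, so check for it in any such validation.

Why the recreated strain does worse than the isolate is unsettled. Other variants in the isolate may add to the rescue. Alternatively, the edited line may carry a harmful change from the editing or the stock. A second, independently edited line tests for an accident of editing, but not for a variant already in the stock. The following tests are useful whichever explanation is right.

**What to do**

1. Score embryonic viability of the recreated strain at the usual restrictive temperature and at a slightly milder one. Half a degree cooler can turn very weak rescue into clear rescue, though that offset is a working value and not an optimum.
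2. Run the unedited parent beside it at each temperature. Milder conditions may help the parent too, so use the parent's survival as the baseline. If the candidate lowers viability by itself, use the product of the two single mutants' surviving fractions instead. Because small temperature differences matter, check the temperature at the plates.
3. Revert the candidate to wild type in the original isolate, and compare this with the unreverted isolate at the usual restrictive temperature. Loss of rescue shows that the candidate is necessary there, however weakly it acts when recreated.

**Making the decision**

If the recreated allele clearly rescues at the usual restrictive temperature, you don't need the milder test. If it clearly beats the baseline only at the milder temperature, keep it as a partial suppressor. If it fails at both, let the reversion decide: keep the candidate if rescue is lost or clearly reduced, and otherwise turn to other candidates.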